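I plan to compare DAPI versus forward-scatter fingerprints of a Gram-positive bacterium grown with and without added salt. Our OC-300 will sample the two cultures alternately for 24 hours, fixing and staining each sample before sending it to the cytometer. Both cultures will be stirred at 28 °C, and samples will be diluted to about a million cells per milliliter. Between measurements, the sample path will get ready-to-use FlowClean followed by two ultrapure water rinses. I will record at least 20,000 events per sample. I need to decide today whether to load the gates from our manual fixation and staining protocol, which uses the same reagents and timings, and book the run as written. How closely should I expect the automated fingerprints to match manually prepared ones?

My first thought is that identical reagents and timings should give nearly identical fingerprints. But fixed gates depend on absolute positions, so I need to ask whether the automation could move cells across a boundary without any biological change.

Counting noise is not much of a concern, since a subpopulation at 5% would supply 0.05 × 20,000 = 1,000 events. Both cultures share a temperature, and dilution to a common density should keep the dye available per cell similar. Dilution also reduces the salt reaching the stain, although less so early on, when the cultures are thin.

What does an automated sample meet that a manual one does not? It passes through a path that has just held FlowClean. Two water rinses may be enough, but nothing stated establishes that, and "ready-to-use" does not mean compatible with DAPI staining. Cleaner retained in valves or chambers could alter permeability, fluorescence or scatter. Fixation does not rule this out, because cells may meet the residue before they are fully fixed.

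Would alternating the cultures cancel that effect? Not necessarily. A shared distortion could merge subpopulations and hide a salt response, while salt-adapted envelopes could react differently and create a false one. Either could look perfectly reproducible for 24 hours. Alternation also means that any cells carried over come from the other culture, making the two look more alike.

I therefore expect broadly similar patterns, with moderate confidence, but I would not count on peak positions matching closely enough for unchanged gates. Cleaner residue is a plausible risk, not an established fault.

I would book the run today, load the manual gates as provisional, and reserve a few hours beforehand for two checks. First, I would split a sample from each culture and compare manual preparation with automated preparation, both through a thoroughly water-flushed path and after several of the programmed cleaning cycles. A shift only after cleaning calls for more rinsing, whereas a stable offset in both automated preparations calls for redrawn gates. Second, I would run a stained blank after a sample and its wash to detect cell carryover. If both checks pass, I would run as written.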